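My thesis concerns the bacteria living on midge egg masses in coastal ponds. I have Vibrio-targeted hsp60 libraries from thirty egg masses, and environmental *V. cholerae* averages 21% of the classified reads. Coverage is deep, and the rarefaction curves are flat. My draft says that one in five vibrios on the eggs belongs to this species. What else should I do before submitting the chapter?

Change that sentence first, because the cell share may be nearer one in ten. Amplifying hsp60 tends to favor *V. cholerae*, as it does *V. vulnificus*. Both of their chromosomes carry the gene, which may be part of the reason, and primer affinity may be another part. Flat rarefaction curves say nothing about this distortion.

If bench work is finished, write: "*V. cholerae* made up 21% of classified reads, which probably overestimates its share of Vibrio cells, perhaps about twofold." Add that evidence for this factor is limited and that other protocols could change even its direction.

If you have time, replace that guess with a measurement. Have equal numbers of counted cells of your main species combined, then extract and sequence them as you did the eggs. Pool reads from both copies, and set each efficiency e to read share over cell share. For egg-mass read shares r, compute p_i = (r_i/e_i) / Σ(r_j/e_j), varying e for uncalibrated species. Test the calculation on unequal mixtures, and let its errors there set your stated uncertainty.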